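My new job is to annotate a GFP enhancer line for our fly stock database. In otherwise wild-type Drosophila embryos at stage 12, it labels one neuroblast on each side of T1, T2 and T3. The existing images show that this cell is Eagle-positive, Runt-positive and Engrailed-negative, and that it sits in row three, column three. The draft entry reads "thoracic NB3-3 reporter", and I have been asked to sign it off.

I can't sign yet, because that position means NB3-3 only in the abdomen. The thorax has five Eagle-positive neuroblasts instead of the classical four, and the additional one, tentatively NB3-4, occupies exactly this spot. Eagle, Runt and Engrailed won't distinguish it from NB3-3 next door. Expression confined to the thorax would also fit NB3-4.

Msh is the channel I need most. I'll stain stage 12 embryos for GFP, Eagle, Msh and Engrailed, with Deadpan if there is room. After excluding Engrailed-positive NB6-4 and NB7-3, I should have three cells left. The one without Msh is NB3-3. The Msh-positive cells are NB3-4, immediately medial to it, and NB2-4, anterolateral to it. Then I'll see which carries GFP, using Ems to confirm NB3-3 or Eyeless to support NB3-4. The same embryo's abdomen should lack the medial cell positive for Eagle and Msh.

Support for this fifth cell is still limited, so I'll tally how often I can resolve it. My entry will list the markers too, since maps disagree about the name.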